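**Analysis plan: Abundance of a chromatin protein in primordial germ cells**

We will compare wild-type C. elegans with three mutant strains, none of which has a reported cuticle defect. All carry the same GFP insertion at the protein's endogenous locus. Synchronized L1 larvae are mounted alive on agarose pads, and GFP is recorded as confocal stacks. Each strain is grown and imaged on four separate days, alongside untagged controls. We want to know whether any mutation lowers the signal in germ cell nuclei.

Fluorescence in these stacks comes from GFP that each larva makes as part of the tagged protein. Had it come from antibody applied after SDS-DTT and pronase, brightness would also depend on how well each strain had been opened. Strains can need very different digestion times, so every tube would have to be watched and stopped as fragments and single cells began to increase. Here the larvae are imaged alive, and no label has to cross the cuticle. We will therefore use one preparation schedule for all strains and compare intensities directly.

1. We will image larvae at the same age and feeding state, within the same interval after mounting. Every session will include all strains in random order.
2. Laser power, detector gain, pinhole and slice spacing will remain constant, at settings that avoid saturation in the brightest strain.
3. Files will be coded to conceal genotype. We will exclude animals that were damaged or moved during acquisition, but dimness alone will not justify exclusion.
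4. We will outline each of the two germ cell nuclei in its central slice and measure its mean intensity. We will subtract background, measured in the corresponding region of that day's untagged controls.
5. The two nuclei will be averaged to give one value per worm. Worms will then be averaged to give one value per strain per day, making the independently grown culture the unit of replication.
6. We will fit these values with a linear model containing strain and day, and compare each mutant with wild type using Dunnett's adjustment.
7. We will inspect the residuals, plot the daily means, and report each difference with its 95% confidence interval and the number of excluded animals.

A reproducible decrease will be reported as reduced nuclear signal from the tagged protein in that mutant.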